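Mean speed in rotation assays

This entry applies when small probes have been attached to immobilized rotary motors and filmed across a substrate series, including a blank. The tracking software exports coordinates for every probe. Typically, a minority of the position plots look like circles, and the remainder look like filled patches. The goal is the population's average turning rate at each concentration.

Those filled patches may hide most of the working motors.

1. Analyze every single probe, because choosing circles can favor slow motors and depress Vmax without spoiling the kinetic fit.
2. Split the power spectrum of x + iy into forward power F and reverse power R. Subtraction cancels nonrotational noise on average.
3. Select on sum(F − R)/sum(F + R) above drift frequencies. Begin at 0.15 and tighten until blanks rarely pass.
4. Read speed from the center of a Gaussian fitted to F − R during sustained spinning, since angle tracking misses turns in noisy traces.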